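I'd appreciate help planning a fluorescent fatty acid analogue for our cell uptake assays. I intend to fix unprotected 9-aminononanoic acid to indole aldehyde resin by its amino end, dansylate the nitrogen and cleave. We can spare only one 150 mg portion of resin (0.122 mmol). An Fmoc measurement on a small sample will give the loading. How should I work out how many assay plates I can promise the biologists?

Your plate count is capped by the first step, so secure that before promising anything. This amino acid is poorly soluble in the standard solvents and should go on from acetic acid/methanol. You might then reach for trimethyl orthoformate, fearing that acid will spoil molecular sieves. Doing so leaves you with something like a third of the bound material that sieves provide. Nobody knows why, but the advantage holds for your resin, scale and chain-length range.

Cover the resin and 5 g of 3 Å sieves with 5 mL of anhydrous methanol. Pour in 2.43 mmol of amino acid, completely dissolved in 7.5 mL of glacial acetic acid. Allow 18 hours at 37 °C with horizontal shaking.

Next, decant the beads and liquid, using that liquid to rinse the sieves. Stir the suspension for another 18 hours, at room temperature, with 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol. Expect hydrogen and possibly HCN, so use a vented tube in the hood and a cyanide waste bottle. Rinse all dust out with methanol before sampling.

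Multiply measured loading by dry resin mass, allow for later synthesis and purification losses, and divide by the moles needed per plate. Base your promise on that figure.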